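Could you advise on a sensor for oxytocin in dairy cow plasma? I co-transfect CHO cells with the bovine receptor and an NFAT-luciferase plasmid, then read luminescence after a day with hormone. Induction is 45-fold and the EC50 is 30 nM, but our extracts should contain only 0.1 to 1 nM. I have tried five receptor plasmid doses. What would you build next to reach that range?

Your receptor comes from a transient plasmid, so 30 nM may understate the design's sensitivity, possibly a hundredfold or more. The likely reason is that cells receive very different copy numbers. Your five doses moved the average while leaving that spread.

Build a stable pool first. Put the constitutively expressed receptor in a selectable Sleeping Beauty transposon, preferably with the reporter in a second one carrying another marker. Transfect with transposase and select for about ten days, using drug doses that kill untransfected CHO cells.

Expose the pool to vehicle and 1 pM to 10 µM oxytocin in triplicate for 24 hours, transfecting the reporter beforehand if needed. Treat transient and receptor-free cells identically. Fit four-parameter logistic curves, confirm both plateaus, and compare log EC50 across independent runs. Evidence for the shift is narrow, so this comparison must establish whether it holds for your receptor.

Then check that 0.1 to 1 nM in extract gives graded signals above the vehicle mean plus three standard deviations. Screen a few dozen clones if that is marginal, and build an amplifier only if they also fall short.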